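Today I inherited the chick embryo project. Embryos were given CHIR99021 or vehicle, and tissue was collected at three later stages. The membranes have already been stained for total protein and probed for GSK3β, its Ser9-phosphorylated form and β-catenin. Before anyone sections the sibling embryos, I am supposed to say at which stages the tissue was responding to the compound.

Most people would start by dividing phospho-Ser9 by total GSK3β and distrusting lanes where the total differs. I cannot, because CHIR99021 can reduce GSK3β protein itself. That happens in SH-SY5Y cells after 24 hours at 10 µM, and it can happen in bird embryos. A shrinking denominator would look like added phosphorylation.

So I will divide each band by its lane's protein stain, then divide that value by the equivalent for stage-matched vehicle. I will call a stage responsive when loading is comparable and β-catenin rises beyond the variation among vehicle embryos. That cutoff should come from several independent pilot batches, ideally confirmed by AXIN2, and should pass those while failing vehicle-only comparisons. Phospho-Ser9 gets recorded without deciding anything, and any ratio appears with both its parts.

Lower GSK3β is acceptable, but I will not insist on it. Evidence on timing is thin, and embryonic levels may later recover or overshoot, so I will examine each stage separately. If a whole lane is faint, I will suspect sample handling or transfer.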